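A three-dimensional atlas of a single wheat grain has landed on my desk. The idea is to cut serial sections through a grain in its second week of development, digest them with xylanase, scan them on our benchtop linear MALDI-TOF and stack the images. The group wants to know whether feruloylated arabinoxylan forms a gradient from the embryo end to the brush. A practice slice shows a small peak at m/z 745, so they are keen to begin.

What is sitting two daltons below that peak? Walls this immature are loaded with acetyl groups, so I expect a large 743, and an 875 below the other ferulate target at 877. Their M+2 isotopes could account for most of both targets. I would need resolution around 70,000 to tell them apart, far beyond our benchtop machine. Stacking slices would only repeat the error and might build a convincing acetylation gradient.

So the atlas slices need acetylxylan esterase mixed with the xylanase. Chemical stripping with alkali is out, because ferulate comes off too.

Before cutting the real specimen, I'll confirm that a feruloylated standard survives the enzyme. On spare grains of the same age, I'll find a dose that erases the 42 Da ladders during three humid hours at 40 °C. Occasional intervening slices will go without esterase to record acetylation, and everything gets the same internal standard spray.

A slice enters the stack once it has lost 743 and 875. I'll render the surviving 745 and 877 relative to the nonferuloylated oligomers.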